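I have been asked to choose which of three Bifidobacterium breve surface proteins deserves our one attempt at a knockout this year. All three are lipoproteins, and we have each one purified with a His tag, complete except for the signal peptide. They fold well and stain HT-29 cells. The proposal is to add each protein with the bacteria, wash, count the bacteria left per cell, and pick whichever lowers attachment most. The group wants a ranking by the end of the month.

These constructs lack only the signal peptide, so they may still carry a region that sticks to the bacterial surface. A protein that holds both partners can tether extra bacteria to the cells, sometimes raising adhesion tenfold or more. I would be ranking competition mixed with bridging, and our best candidate could come last.

So I first need flow cytometry of each protein on intact bacteria, against antibody alone. Any that stays at background can be used as it is. For the others, I will express the predicted ligand-binding domain, dropping the N-terminal region first, and move the boundaries until it stains HT-29 cells but no longer stains bacteria.

Then I will run fragment, full-length protein and an irrelevant protein together at 0.1–10 µg/ml for an hour, going higher if the fragment has not saturated the cells. I will rank the validated competitors by 100 × (1 − R), where R is bacteria per cell relative to the irrelevant control. Paralogs may share the blocked sites, so the winner still needs deletion and complementation.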